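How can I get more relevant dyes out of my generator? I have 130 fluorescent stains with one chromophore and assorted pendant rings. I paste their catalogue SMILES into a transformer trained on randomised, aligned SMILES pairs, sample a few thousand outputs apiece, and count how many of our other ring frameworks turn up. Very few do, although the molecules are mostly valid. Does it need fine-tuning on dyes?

Before retraining, try spelling each dye with the chromophore at the front. Aligned training pairs often begin identically, so a model writing left to right probably learns to leave the beginning alone. If your catalogue string starts in a pendant ring, that ring is sheltered while the chromophore gets edited.

Find the chromophore atoms with a substructure query. Then repeatedly permute the numbering with RDKit's RenumberAtoms and export with canonical=False. Inspect _smilesAtomOutputOrder and retain one string per dye that opens with the matched atoms, or finishes them earliest if branches always intervene. Simply rooting the string in the chromophore is unreliable, because the path can leave it immediately.

That rewrite should provide most of the benefit. You may gain a little more by handing the decoder the opening chromophore tokens as a fixed prefix, as long as they neither fix a substituent nor close a site you want varied. Sample at temperature 1.2.

Support for this is narrow, so compare both spellings on a few dyes, looking for more intact chromophores and more known frameworks.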